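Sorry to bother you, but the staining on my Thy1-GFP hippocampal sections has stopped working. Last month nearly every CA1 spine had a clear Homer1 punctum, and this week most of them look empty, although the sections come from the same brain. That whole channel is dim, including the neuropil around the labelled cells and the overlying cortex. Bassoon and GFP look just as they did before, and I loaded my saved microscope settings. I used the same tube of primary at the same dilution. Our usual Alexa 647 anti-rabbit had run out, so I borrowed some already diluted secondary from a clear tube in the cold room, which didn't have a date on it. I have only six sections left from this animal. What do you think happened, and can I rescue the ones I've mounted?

The borrowed secondary is almost certainly the culprit. Diluted antibody deteriorates with storage and light, and if you diluted it again, it may simply have been too weak. A uniformly dim channel with normal Bassoon and GFP fits that well, and your mounted sections can probably be rescued.

Get fresh Alexa 647 anti-rabbit, or borrow concentrated stock that worked recently, and try one mounted section first. Remove any sealant and soak the slide in PBS until the coverslip slides off unaided, which can take overnight with hardset mountant. Wash three times for 15 minutes, incubate in secondary at your usual dilution (typically 1:500) with 0.3% Triton overnight at 4°C in the dark, then wash and remount. The primary should still be bound.

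Before unmounting, image one of last month's slides. If that is now dim too, have the far-red laser and detector checked.

If the microscope is fine but restaining fails, repeat with primary followed by fresh secondary, since the old secondary may be occupying binding sites. Only then use one of your six, alongside spare tissue comparing your Homer1 tube with another aliquot.

Rescued sections may be dimmer, so leave them out of intensity comparisons, and check them against last month's before pooling counts.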